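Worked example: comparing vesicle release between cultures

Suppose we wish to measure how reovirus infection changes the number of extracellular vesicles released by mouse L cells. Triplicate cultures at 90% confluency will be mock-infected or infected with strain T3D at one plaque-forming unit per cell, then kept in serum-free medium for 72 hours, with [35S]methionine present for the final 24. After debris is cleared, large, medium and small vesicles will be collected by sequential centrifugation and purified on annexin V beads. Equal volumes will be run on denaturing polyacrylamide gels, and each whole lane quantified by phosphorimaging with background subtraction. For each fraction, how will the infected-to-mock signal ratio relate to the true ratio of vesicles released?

Lane signal equals the number of vesicles recovered multiplied by their average radioactivity. The signal ratio therefore matches the vesicle ratio only if both cultures put the same amount of newly made protein into each vesicle, assuming similar recovery.

A mock cell spends 48 hours without serum and slows its growth, but is generally still translating when methionine label arrives. In the infected dish, about 63% of cells are initially infected, and progeny can reach the rest over the following day or two. By hour 48, many cells are late in infection, stressed, leaky or dead. T3D is a comparatively weak inducer of early host shutoff, but that does not preserve translation in cells dying two to three days later. Vesicles shed before labelling remain in the medium unlabelled, and cells that have stopped translating can continue shedding membrane containing old protein. Annexin V captures these vesicles, but the phosphorimager barely sees them. The effect need not be extreme to matter: as a rough illustration, a threefold rise in release with one third of the label per vesicle would read as no change.

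An opposing error comes from infected cells that are still translating, since they label viral proteins. Virions inside or attached to vesicles can survive bead purification and add to the whole-lane signal without adding vesicles. This could offset or even exceed the loss in a virus-rich fraction, particularly among larger vesicles, but there is no reason for the errors to balance.

The signal ratio will most likely underestimate the true vesicle ratio, by different amounts in each fraction, and could conceal or reverse a real increase. Fractions dominated by viral bands may be exceptions. Release should instead be measured by counting membrane-stained particles with a method that distinguishes free virions, alongside viable cell counts and radioactivity per unit of cellular protein.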